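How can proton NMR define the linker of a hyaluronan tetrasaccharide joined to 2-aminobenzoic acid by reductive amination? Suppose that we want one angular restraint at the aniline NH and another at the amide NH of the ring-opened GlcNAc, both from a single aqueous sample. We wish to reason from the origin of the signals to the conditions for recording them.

A torsion angle θ sets a three-bond coupling through J = A cos²θ + B cosθ + C, with coefficients appropriate to the bond. We read J as a splitting, so the lines must be narrow enough to separate.

Exchange with water at rate k adds about k/π to the linewidth. A rate of 30 per second thus adds nearly 10 Hz, enough to obscure a typical splitting. Base-catalyzed exchange rises tenfold per pH unit, so going from pH 6.0 to 9.4 multiplies it by about 2,500. One might conclude that alkaline samples are useless.

That factor, however, supplies neither proton's absolute rate, and for this molecule the conclusion is wrong. At 5 °C the amide is readable at pH 9.4, which is the best value between 2 and 11 for the two protons together. The mechanism has yet to be settled, so we take the optimum as an empirical input.

Accordingly, measure the 1D splittings at pH 9.4 and 5 °C, using 1 mM compound in 95% H2O/5% D2O. Verify that nonexchangeable shifts are the same at pH 6 before including restraints obtained there, then fit the couplings as averages over conformers.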